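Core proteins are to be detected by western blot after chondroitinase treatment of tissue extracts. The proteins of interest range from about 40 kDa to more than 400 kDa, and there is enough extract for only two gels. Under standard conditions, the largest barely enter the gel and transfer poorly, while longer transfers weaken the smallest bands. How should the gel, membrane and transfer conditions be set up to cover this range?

Use 3 to 8% Tris-acetate gradient gels, 0.2 µm PVDF and a cold wet transfer. The open top of the gel lets large cores enter and leave, while the small membrane pores help retain the 40 kDa proteins.

1. Digest thoroughly, since residual chains slow migration. Any cores that also carry heparan or keratan sulfate will need heparinases or keratanase. Reduce in LDS buffer with 50 mM DTT at 70 °C for 10 minutes, as boiling can aggregate large proteins.

2. Run at 150 V in Tris-acetate SDS buffer for about an hour, stopping while the 40 kDa marker is safely on the gel. Include a high-range ladder and an enzyme-only lane, because chondroitinase and any carrier BSA can give misleading bands.

3. Keep the top of the gel, including the well bottoms. If no target lies near 100 to 150 kDa, cut across there so that each part can have its own transfer. Activate the PVDF in methanol.

4. Transfer the upper part in 25 mM Tris, 192 mM glycine, 5 to 10% methanol and 0.02 to 0.05% SDS at 30 V for 16 hours at 4 °C. Low methanol and a little SDS help large proteins elute.

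5. Transfer the lower part in the same base buffer with 20% methanol and no SDS at 100 V for 60 minutes, with cooling. Put a second membrane behind it to catch anything passing through.

6. Stain the membranes with Ponceau S and the spent gel with Coomassie. Protein left in the gel calls for more time or SDS, while signal on the backing membrane calls for less time.

If targets span the cut, transfer the whole gel overnight at 25 V with 10% methanol, 0.01% SDS and a backing membrane. Rehearse with ladder and a spare lysate, then run only one real gel. The second can go to whichever end disappoints, using 4 to 12% Bis-Tris for small cores or agarose-acrylamide composite for the largest.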